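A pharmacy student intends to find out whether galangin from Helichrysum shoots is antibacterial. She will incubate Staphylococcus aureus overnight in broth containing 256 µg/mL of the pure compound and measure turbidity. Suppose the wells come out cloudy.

**1. Why would "inactive" be premature?**

Galangin inhibits S. aureus in broth within a narrow window, with turbidity returning at two to four times the minimum inhibitory concentration. Her dose could be too high.

**2. Can she borrow a published concentration instead?**

No. Laboratories obtain differing results, so she must check her own strain.

**3. What should she run and report?**

She should test doubling concentrations from 8 to 512 µg/mL, subtract matched cell-free galangin blanks, and read every well. She then reports the lowest dose preventing growth and any higher doses permitting it.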